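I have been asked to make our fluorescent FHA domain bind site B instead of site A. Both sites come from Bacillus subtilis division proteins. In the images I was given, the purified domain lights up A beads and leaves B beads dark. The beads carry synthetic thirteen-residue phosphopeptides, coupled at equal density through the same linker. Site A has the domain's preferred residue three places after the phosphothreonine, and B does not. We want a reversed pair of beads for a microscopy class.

Most people would start by exchanging the +3 residues, and that is my first thought too. Is there any reason to distrust it here?

I would hesitate if I were redirecting the sensor between whole proteins in a cell. There the domain might also grip a surface outside the phosphopeptide, or one protein might provide most of the available phosphothreonine because it is abundant, exposed, or slowly dephosphorylated. A swap could then leave the old target bright and the new one dark.

But these beads carry only short synthetic peptides, at the same density and on the same linker. The rest of each protein is missing, so it cannot offer a second surface, and neither site has an advantage in supply. Local sequence preference is what this assay measures.

I will order A with B's +3 residue and B with A's, both phosphorylated, and couple them as before. I will image them beside the original pair and an unphosphorylated control, using one sensor concentration and exposure. If background-subtracted brightness reverses, the class has its beads.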